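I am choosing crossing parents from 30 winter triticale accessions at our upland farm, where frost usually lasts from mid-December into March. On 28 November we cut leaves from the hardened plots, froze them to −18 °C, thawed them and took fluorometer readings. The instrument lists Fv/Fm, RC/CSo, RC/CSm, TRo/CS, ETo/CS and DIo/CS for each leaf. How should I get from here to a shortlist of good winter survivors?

Repeat the assay on undamaged leaves in February, after weeks of frost, because newly hardened foliage predicts survival poorly.

Then correlate accession means for reaction-center density (RC/CSo and RC/CSm), trapping (TRo/CS) and electron transport (ETo/CS) with dissipation (DIo/CS). If all four correlations are negative, shortlist the accessions highest on those four indicators. Mixed or positive signs suggest too little field acclimation, so cut again later, ahead of spring growth. Evidence for this screen is limited, so confirm your parents by testing whole-plant regrowth.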